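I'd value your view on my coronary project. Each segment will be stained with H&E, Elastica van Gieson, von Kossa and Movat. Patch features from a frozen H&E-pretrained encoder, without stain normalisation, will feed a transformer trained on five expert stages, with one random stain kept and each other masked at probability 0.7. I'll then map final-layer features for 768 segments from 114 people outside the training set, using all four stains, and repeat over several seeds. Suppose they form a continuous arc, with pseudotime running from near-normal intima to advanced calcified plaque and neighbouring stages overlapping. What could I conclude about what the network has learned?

Let's follow one segment to its point on the map. In life it accumulates matrix, lipid and perhaps calcium over years. Fixation stops that history. During processing, its lipid dissolves but leaves recognisable spaces, while its cap, core and elastic layers remain. Its sections then take up four different stains. What reaches the encoder is still a good structural record of the lesion, frozen at one moment.

Could we be ordering staining artefacts instead? We have no normalisation, and an H&E encoder may respond oddly to black von Kossa deposits or Movat colours. But to create this arc, technical variation would have to track stage across 114 unseen people. Every mapped segment has all four stains, so stain availability cannot do that. During training, any given stain is absent just over half the time, which discourages dependence on one. Ordinary batch variation should mostly add scatter, and von Kossa darkening with calcification is real disease signal. Unless stages were processed in separate batches, an artefactual ordering is unlikely. Mapping each stain alone would be an easy confirmation.

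Next we ask how much the labels put there. These are final-layer features trained on five expert stages, so organisation by stage is expected. Still, held-out segments only fall in order if the network recognises transferable morphology, and overlap between neighbours fits stages that divide graded changes. The exact curve depends partly on the mapping method, and no segment was ever watched moving along it.

We can therefore conclude that the network has learned a reproducible representation of lesion severity that generalises to new people, runs from near-normal intima to calcified plaque, and treats adjacent stages as similar. We should describe pseudotime as a morphological ordering learned under expert supervision, without taking it as elapsed time or proof that every plaque follows one route.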